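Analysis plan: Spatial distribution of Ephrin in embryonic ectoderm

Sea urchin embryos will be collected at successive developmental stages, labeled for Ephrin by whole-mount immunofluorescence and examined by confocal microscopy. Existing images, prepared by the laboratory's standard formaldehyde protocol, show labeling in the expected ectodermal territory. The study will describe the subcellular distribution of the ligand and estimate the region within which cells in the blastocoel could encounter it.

Both aims depend on the space just beneath the ectoderm, which is crossed by fragile cytonemes carrying the majority of Ephrin labeling. Standard formaldehyde, whether in seawater or common buffers, loses these projections, as does methanol. Territorial staining persists, concealing an underestimate of reach of up to 15 µm. Existing images will therefore serve only to identify the expressing tissue.

All measurements will use new embryos fixed for 20 minutes in cytoskeleton-stabilizing PEM fixative. After seawater removal, samples will receive at least 20 volumes of fresh, room-temperature 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ (pH 6.8). Because this formulation is generic and the supporting evidence is qualitative and from one species, a phalloidin pilot must first demonstrate long basal projections and an intact blastocoel.

Reach will be measured from the DIC-defined basal surface in profile sections spanning at least 15 µm of blastocoel. Only actin-positive threads will be scored, with ventral ectoderm as the negative control. Stages will be compared under identical fixation.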